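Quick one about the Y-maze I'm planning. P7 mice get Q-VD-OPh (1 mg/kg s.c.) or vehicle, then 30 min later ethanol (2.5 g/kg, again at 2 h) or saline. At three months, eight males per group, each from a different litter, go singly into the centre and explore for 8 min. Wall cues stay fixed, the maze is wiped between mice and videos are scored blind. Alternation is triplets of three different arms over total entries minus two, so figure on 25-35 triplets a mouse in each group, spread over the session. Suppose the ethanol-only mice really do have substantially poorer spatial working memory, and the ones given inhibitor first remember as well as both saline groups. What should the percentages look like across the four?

If I imagine this giving the wrong answer despite clean controls, I first suspect the step from memory to score. A mouse that always turns left visits A, B, C, A, B, C and scores 100% without remembering anything. Fixed cues, wiping and blind scoring would not prevent that, so ethanol-induced circling could hide a real deficit.

How strong would that habit need to be? A memoryless mouse turning one way with probability p alternates whenever two successive turns match, which happens with probability p² + (1 − p)². A 70:30 bias gives only 58%, and it takes about 80:20 to reach a normal-looking 68%. I have no reason to expect that across the ethanol group, especially with ordinary, similar entry counts, and the turn directions on the videos would reveal it.

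Next I wonder whether the floor leaves enough room. A mouse choosing randomly between the two other arms scores 50%, assuming same-arm returns aren't counted, so even severe impairment costs only about 15 to 20 points. Thirty triplets give roughly 9 points of sampling noise per mouse, or a standard error of 3 to 4 per group with some biological variation. A substantial deficit should show through that.

I would therefore expect roughly 65 to 70% for vehicle plus saline, inhibitor plus saline and inhibitor plus ethanol, and roughly 50 to 55% for vehicle plus ethanol. Individual mice will overlap, but the ethanol-only mean should sit near chance, about 15 points below the other three.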